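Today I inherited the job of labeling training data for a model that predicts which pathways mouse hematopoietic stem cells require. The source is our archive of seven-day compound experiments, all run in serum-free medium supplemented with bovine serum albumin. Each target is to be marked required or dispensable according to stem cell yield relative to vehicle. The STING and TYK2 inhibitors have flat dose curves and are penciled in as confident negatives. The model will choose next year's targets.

Both targets feed interferon signaling, which makes these the negatives I trust least. Albumin cultures differentiate quickly and accumulate inflammatory cytokines that may cover for a blocked basal signal. Every dose shared that environment, so a flat curve offers little reassurance, and the model could learn a property of our medium.

I will mark both unresolved and request a rerun in low-inflammation medium, with 0.1% polyvinyl alcohol (PVA) and no albumin. Each donor should supply vehicle and inhibitor wells in both media, with doses titrated in PVA and two compounds per target. Supernatant cytokines and lineage staining will tell me whether the new cultures really are quieter.

From absolute stem cell counts, I will compute R = inhibitor/vehicle and test whether log(R in PVA) − log(R in albumin) differs from zero across donors. A negative difference with a real loss in PVA earns the label "required for expansion in PVA."

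I have no direct evidence of masking for these two targets, and albumin could simply sequester the compounds, so I also want target engagement measured. Every label gets a medium column.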